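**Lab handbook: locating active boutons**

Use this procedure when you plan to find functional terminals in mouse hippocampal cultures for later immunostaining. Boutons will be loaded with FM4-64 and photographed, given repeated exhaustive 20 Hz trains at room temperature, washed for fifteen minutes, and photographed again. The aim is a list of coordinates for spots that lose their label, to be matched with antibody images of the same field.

Use normal flowing saline and a simple before-and-after subtraction.

Dye clearance becomes a concern when the speed of FM4-64 loss stands in for exocytosis. In these cultures at 20 Hz, the scavenger Captisol makes destaining faster, although the evidence is qualitative and varies between labs. For rate measurements, you would check both FM4-64 and FM2-10 with and without it. This procedure records only positions, after ample time for dye to leave.

1. Load with 15 μM FM4-64 and wash, because surface dye obscures puncta.
2. Take the first image and note the stage position, so that you can find the field again.
3. Deliver all the trains. Repetition gives dye that was retrieved with membrane further chances to escape.
4. Complete the fifteen-minute wash before taking the second image at identical settings. A clearance delay of seconds has no bearing on this endpoint.
5. Align and subtract the images, since debris keeps its stain while active boutons dim.
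6. Accept spots whose loss clearly exceeds noise and bleaching, and save their coordinates for immunostaining.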